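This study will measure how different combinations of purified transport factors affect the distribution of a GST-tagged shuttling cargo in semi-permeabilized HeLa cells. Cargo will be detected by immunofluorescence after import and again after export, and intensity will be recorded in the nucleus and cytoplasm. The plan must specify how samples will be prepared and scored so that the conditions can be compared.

A hasty analysis would count all cytoplasmic staining as exported or unimported cargo, although some can be background that obscures transport. We will therefore assess background before collecting the main data.

A pilot will compare loading with no blocker, 1% BSA and 0.01% Triton X-100. This trace of Triton lowers cytoplasmic background, slightly better by eye than BSA does, while nuclei continue to accumulate cargo and exclude antibodies. We will require cytoplasmic intensity to fall and nuclear intensity to hold.

Integrity will be assessed after the complete incubation. With detergent omitted from staining, a PARP antibody must leave nuclei unlabelled after 0.01% Triton and label them after 0.25%. Unfixed nuclei must also exclude a cargo-sized dextran. Entry seen only with Triton will prompt a lower dose or a change to BSA.

The mixes will remain detergent-free if background is negligible or Triton does not reduce it. Otherwise, once integrity is confirmed, every import and export mix will contain 0.01% Triton, and conditions will be compared by relative gain and loss of nuclear signal.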